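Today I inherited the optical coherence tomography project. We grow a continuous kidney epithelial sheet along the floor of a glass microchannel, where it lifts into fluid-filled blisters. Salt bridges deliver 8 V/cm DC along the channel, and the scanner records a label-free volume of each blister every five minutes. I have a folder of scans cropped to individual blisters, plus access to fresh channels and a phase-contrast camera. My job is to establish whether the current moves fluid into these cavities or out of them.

Most people would start by plotting cavity volume and calling a downward slope outward transport. I cannot trust that sign. These blisters are domes joined to a sheet that migrates in a DC field. The movement probably makes their rims fail, so they can drain while transport runs inward. Changing the imaging instrument leaves that problem intact. More scans would repeat the error, and tracking alone would only expose it. I have to stop the sheet.

First, I will titrate the PI3K inhibitor LY294002 on flat monolayers at 8 V/cm, aiming for almost no velocity along the channel. About 25 µM is my starting guess, while 50 µM may send the cells backward. Blebbistatin will not do, because it relaxes the wall and changes inflation itself.

Second, I will remove any silicone stencils, which can soak up the drug, pretreat for one hour and perfuse at the same concentration throughout.

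Third, I will run stimulated and sham channels, each with and without inhibitor. Each gets one baseline hour, four hours of exposure and three of recovery. I will image the neighboring sheet as well, check a few scanner volumes against 1 µm confocal slices, and divide every volume by its baseline.

Fourth, I will measure cell velocity around each blister, because the stall may be patchy. I will fix a cutoff from sham motion before seeing volumes and apply it to every group. Only blisters below it count toward transport, and the rest get reported separately.

Finally, I will compare stalled, stimulated blisters with drug-treated shams and plot volume change against local speed. Shrinkage should turn into swelling as speed falls, and I will test whether ouabain or bumetanide reduces that swelling. Persistent shrinkage means outward transport only if I can exclude movement and leaks.

Support for this approach comes from one cell line and one drug that could affect transport, so I will report a direction without claiming a rate.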